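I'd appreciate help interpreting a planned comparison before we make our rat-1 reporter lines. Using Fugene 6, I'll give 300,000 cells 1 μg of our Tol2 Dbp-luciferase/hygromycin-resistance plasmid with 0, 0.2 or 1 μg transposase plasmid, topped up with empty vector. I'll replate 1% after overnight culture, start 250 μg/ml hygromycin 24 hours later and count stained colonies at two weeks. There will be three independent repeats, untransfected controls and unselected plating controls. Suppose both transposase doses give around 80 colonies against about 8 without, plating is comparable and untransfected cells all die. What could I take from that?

Complete death of the untransfected cells shows that selection works, and comparable plating rules out differences in general survival as the explanation. Total DNA and reporter input are constant too, so the extra colonies can be attributed to transposase. The eight or so without it represent background random integration.

Could the size of the gain be particular to this plasmid? Cargo length and the resistance cassette do affect yield, so another construct might give a different ratio. But the same reporter is in every arm, and it is the very one you want to make lines with, so that has no bearing on your decision.

Replating 1% corresponds to about 3,000 of the starting cells. Eighty colonies is therefore a nominal yield of 2.7%, against 0.27% without transposase, before allowing for overnight growth. Subtracting the background suggests that roughly 90% of the colonies depend on transposase. Similar counts at 0.2 and 1 μg mean that five times more transposase plasmid brings no evident gain in colony number.

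If the three repeats agree, you can conclude that Tol2 transposase raises the yield of stable hygromycin-resistant rat-1 colonies about tenfold with your Dbp-luciferase construct, and that 0.2 μg is enough. Use that with 1 μg of reporter to make your lines, then pick clones and screen their luminescence as usual.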